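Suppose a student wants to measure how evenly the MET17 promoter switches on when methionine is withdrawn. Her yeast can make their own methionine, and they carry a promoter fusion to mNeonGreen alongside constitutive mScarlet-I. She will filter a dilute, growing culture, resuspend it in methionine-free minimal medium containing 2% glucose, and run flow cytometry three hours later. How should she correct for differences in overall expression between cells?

She should divide green by red in each cell. A cell that makes more protein in general makes more of both fluorophores, so the ratio removes much of this shared variation.

A sudden change of medium does deserve a moment's thought. When BY4741 yeast pass abruptly from glucose into carbon-free or minimal ethanol medium, some cells acidify strongly, and even constitutive mNeonGreen becomes faint and variable while mScarlet-I persists. The ratio can then change without any change at the promoter. Such experiments call for a revalidated red reporter divided by forward scatter.

Here, however, the new medium contains 2% glucose, which a dilute culture will not exhaust in three hours. The cells keep their carbon source throughout, so there is no reason to rebuild the strain.

The student should gate single cells, subtract the background measured in a non-fluorescent strain, and calculate green/red for every cell. She should then compare the centre and width of that distribution with those of an identically filtered culture returned to medium containing methionine.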